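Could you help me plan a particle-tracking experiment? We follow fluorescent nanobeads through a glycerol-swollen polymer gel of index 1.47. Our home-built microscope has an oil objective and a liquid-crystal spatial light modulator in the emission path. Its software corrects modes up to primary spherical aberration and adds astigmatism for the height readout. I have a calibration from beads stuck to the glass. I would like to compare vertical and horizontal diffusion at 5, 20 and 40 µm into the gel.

Most people would run the correction at each depth and load the same astigmatism pattern every time. That could make an isotropic gel appear to restrict vertical motion.

Your modulator has the same difficulty as a deformable mirror correcting the same modes. The gel and oil differ slightly in index, and the uncorrected higher orders of spherical aberration build up with depth. Bead images become less elliptical, so the surface calibration understates vertical steps. Diffusion scales with step length squared, which magnifies the bias. A fresh calibration would fix the scale but leave noisy tracks, because height error is approximately the uncertainty in the width difference divided by its slope against z.

Plan on a separate amplitude for each depth, increasing as you go down.

First, use the stuck beads to define your reference curve of x width minus y width against z.

Second, model the point spread function at your three depths, ideally vectorially and with the polarization your modulator uses. Add the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns and ni are the gel and oil indices, and ρ is normalized pupil radius, with NAρ kept below ns.

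Third, refocus and subtract just the modes your software corrects. Sweep the astigmatism, pass the simulated images through your tracking fitter, and save the amplitude that best recovers the reference curve.

Fourth, measure depth at each site, pre-correct spherical aberration, optimize on an immobile bead and add the saved amplitude. Convert widths with the matched curve, then correct drift and focal shift. If tracks span several focal planes, overlap the planes before merging.

I cannot vouch for the model on your instrument, so step the stage past a trapped bead at each depth. Its long axis should turn through 90 degrees, and its fitted height should follow the steps after focal-shift scaling.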